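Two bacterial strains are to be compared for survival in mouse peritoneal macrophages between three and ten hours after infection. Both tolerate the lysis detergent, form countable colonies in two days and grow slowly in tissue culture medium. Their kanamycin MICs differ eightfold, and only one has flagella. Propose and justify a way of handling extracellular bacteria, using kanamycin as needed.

Model answer: Losses during lysis are a common concern, but both strains withstand the detergent.

The difficulty is that a control measure aimed outside the cells could be present throughout the measurement. Host cells internalise their surrounding fluid, which probably explains why lengthy treatments reach supposedly protected targets. Identical treatment cannot cancel this error when the targets respond differently. Continuous kanamycin could here penalise the strain with the lower MIC, mimicking a survival defect.

No maintenance dose should be used, since even one with little effect in medium can reduce intracellular counts. After infection and washing, apply for two hours the lowest concentration that kills both strains completely. Remove it with three warm washes, lyse baseline wells, and incubate the remainder without any antibiotic. Survival is final CFU divided by baseline CFU. Measure extracellular regrowth by plating supernatants at three, six and ten hours, and accept the ratio only if those counts are minor relative to the lysates.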